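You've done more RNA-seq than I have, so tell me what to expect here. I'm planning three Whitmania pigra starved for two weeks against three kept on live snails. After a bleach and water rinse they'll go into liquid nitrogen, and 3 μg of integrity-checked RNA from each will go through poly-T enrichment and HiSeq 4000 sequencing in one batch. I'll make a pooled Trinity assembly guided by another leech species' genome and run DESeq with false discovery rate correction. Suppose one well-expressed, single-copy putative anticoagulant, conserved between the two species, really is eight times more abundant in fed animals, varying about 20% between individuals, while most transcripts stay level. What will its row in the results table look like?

If this row came out wrong despite intact RNA and a clean run, I would first look inside the fed leeches. A bleach rinse cannot remove snail tissue from the gut, and snail mRNA passes both poly-T enrichment and an integrity check. However, most snail reads should fail to align to the leech genome, and they dilute all leech transcripts equally, which DESeq's size factors correct. Even a fifth of the reads being snail would mainly cost depth. Since most transcripts stay level and the libraries share a batch, a normalization error approaching eightfold is implausible.

The other step those checks cannot see is assembly against another species' genome. Divergent genes can be lost or fragmented because their reads align poorly. Your gene is conserved, single-copy and well expressed, though, so it is a good candidate for recovery. All six samples are also counted against the same pooled assembly, so any missing portion lowers counts proportionally in both groups and preserves the ratio. Counting at gene level will take care of most splitting among Trinity isoforms.

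That leaves ordinary sampling error. With 20% variation and three animals per group, the standard error of the log2 fold change is roughly 0.25, perhaps somewhat larger after DESeq shares dispersion information across genes. A true difference of three log2 units is far beyond that.

Expect a high baseMean, a log2 fold change near 3 (roughly 2.5 to 3.5, or six- to elevenfold higher in fed animals) and an adjusted p-value many orders of magnitude below 0.05. Set starved as the reference level, or the same result will appear as about −3.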